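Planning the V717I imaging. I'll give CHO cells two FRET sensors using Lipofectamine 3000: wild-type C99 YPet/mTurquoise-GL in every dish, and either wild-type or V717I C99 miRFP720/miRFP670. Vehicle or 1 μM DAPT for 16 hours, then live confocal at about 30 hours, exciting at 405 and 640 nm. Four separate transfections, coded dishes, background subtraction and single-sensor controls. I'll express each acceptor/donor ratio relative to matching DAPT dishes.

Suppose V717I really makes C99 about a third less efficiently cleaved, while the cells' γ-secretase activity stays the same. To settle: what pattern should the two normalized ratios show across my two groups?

Follow a sensor molecule through the experiment. It is made, enters the membrane, matures its fluorophores and meets γ-secretase, whose cut separates donor from acceptor and lowers FRET. From about 14 hours, DAPT keeps newly made sensor intact, so by 30 hours those dishes provide your high-FRET reference. Keep DAPT in the imaging medium and the cells warm, and that state should hold on the stage.

Could the tags create a mutant effect? A bulky fluorescent pair can alter cleavage and dynamic range, but your mutant and its wild-type comparator carry the same near-infrared pair. The tags would have to interact specifically with V717I strongly enough to cancel a one-third defect, which is unlikely. The wild-type YPet sensor also shares enzyme with its near-infrared neighbour. For competition to shift its ratio, the enzyme would need to be near saturation and occupied substantially differently by the mutant. With a modest defect and unchanged cellular activity, I would expect little effect.

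You should therefore see normalized YPet/mTurquoise-GL ratios below 1 and about equal in both groups. The normalized miRFP720/miRFP670 ratio should also be below 1 in both, but higher, meaning closer to 1, with V717I because more sensor remains intact. It will not rise by a third: as a rough illustration, a wild-type value of 0.70 would become 0.80 if the drop from DAPT were proportional to cleavage efficiency, and somewhat less if the response flattens. Compare each colour across groups, since the two pairs have different dynamic ranges.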